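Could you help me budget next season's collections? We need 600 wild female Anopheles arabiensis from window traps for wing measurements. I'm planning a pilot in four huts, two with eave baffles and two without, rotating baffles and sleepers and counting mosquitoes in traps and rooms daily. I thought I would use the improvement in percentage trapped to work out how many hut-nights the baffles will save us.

Scaling effort by percentage trapped assumes that a larger percentage means more specimens, and that could leave you short. Baffles can raise it by around 20 points with fewer anophelines in the room and no detectable increase in the traps. Labs get differing results, so use your pilot to check.

Build the budget from female An. arabiensis trapped per hut-night. List that count alongside the room count and total, keeping other species separate, as they may respond differently. Estimate the baffled-to-open ratio for each count with a confidence interval, adjusting for hut, sleeper and date.

The hut-nights required are 600 divided by the mean trap catch. Suppose both arrangements trapped three females per hut-night. You would need 200 hut-nights either way, however few were left in the baffled rooms.

If the trap ratio's interval sits wholly above one, budget with the baffled catch. If it spans one and includes a useful gain, the saving is unresolved. Unless a gain is demonstrated, keep the eaves open and book nights at the open-eave rate.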